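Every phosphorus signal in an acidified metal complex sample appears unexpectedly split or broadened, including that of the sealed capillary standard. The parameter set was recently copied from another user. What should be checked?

Check the proton decoupling first. The sealed standard never meets the acid, so the fault lies with the measurement, and a copied parameter set makes decoupling the leading suspect.

1. Confirm that the pulse program is decoupled (zgpg30 or zgig on a Bruker), with 1H on the second channel, its offset near 4 to 5 ppm and a scheme such as WALTZ-16. Reload your probe's pulse and power values (getprosol), since copied ones may be wrong or unsafe.
2. Tune and match both channels. Acid can detune the probe enough to spoil decoupling.
3. Look at the lock and shims. If the proton solvent peak is also distorted, or every phosphorus line has the same shape, check the lock solvent, load a standard shim file and reshim with the capillary centred and spinning off. Start here if your standard is phosphoric acid, which has no resolved proton coupling.
4. Inspect acquisition and processing. Aim for about one second of acquisition and 1 to 2 Hz of line broadening, and make sure no temperature change came with the file.

The quickest overall test is to rerun the same tube with the facility's default decoupled phosphorus experiment. If that fails, run a routine standard, and call the NMR manager if it is also poor. Once the capillary is sharp, any remaining broadening belongs to the sample.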